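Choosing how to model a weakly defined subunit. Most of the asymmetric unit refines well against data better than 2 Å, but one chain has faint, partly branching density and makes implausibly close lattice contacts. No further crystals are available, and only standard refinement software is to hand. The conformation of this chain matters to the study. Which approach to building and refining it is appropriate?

I would model it as two overlapping, partially occupied placements, after ruling out a symmetry error, and rebuild it in a temporary supercell if they are symmetry mates. Branching density with impossible contacts suggests that neighbouring copies cannot all occupy those positions at once.

Test the symmetry first. Look for missed superlattice spots, remerge in the plausible subgroups, or P1 if completeness allows, check the twinning statistics, and compare refinements, using Zanuda if available. Transfer the free flags by symmetry expansion. If the chain resolves into one clash-free position and Rfree clearly improves, keep the lower symmetry. Twin refinement can lower R factors by itself, so judge it by the maps too.

If the branching persists, finish the rest of the model, remove the weak chain and nearby waters, and place a copy of a well-ordered chain into the difference density as a rigid body. Where it overlaps its own mate across a twofold, use one copy at 0.5 occupancy or less. Where the placements are unrelated by symmetry, use alternate conformations A and B, with grouped occupancies starting at 0.5 and summing to no more than one. Make sure that clash restraints aren't pushing mutually exclusive copies apart.

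For overlapping mates with occupancy near 1/n, make an n-fold supercell that packs without clashes in the same space group. For one-third, alternating along a, reindex as (3h, k, l) and include the ordered chains three times and the weak chain once, all fully occupied. Extend the existing free flags to all unmeasured reflections so that REFMAC fills them in, separating the densities. Rebuild, regenerating the translated copies each round. Difference peaks repeat with the original cell, so assign them by chemistry. Finally, collapse to the original cell, set the chain and its waters to 1/n, and refine once for deposition. The filled terms flatter the model, and the benefit is uncertain at other occupancies or resolutions worse than about 1.6 Å, so check rotamers throughout, and Rfree and difference density after collapsing.

Refine in REFMAC (or phenix.refine in the original cell) with tight NCS or reference restraints and simple B-factors, since occupancy and B are strongly correlated. Loosen the restraints only where difference density demands it. Compare one placement, two placements and no chain using the same free set, and accept the extra complexity only if both the maps and Rfree support it.

Because the conformation matters, check each feature you intend to discuss in an original-cell omit map, ideally calculated before that part was ever built. A restrained chain will resemble its template, so that resemblance is not evidence. If only part is traceable, deposit that part, describe the disorder, and limit your conclusions to the overall position and orientation.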